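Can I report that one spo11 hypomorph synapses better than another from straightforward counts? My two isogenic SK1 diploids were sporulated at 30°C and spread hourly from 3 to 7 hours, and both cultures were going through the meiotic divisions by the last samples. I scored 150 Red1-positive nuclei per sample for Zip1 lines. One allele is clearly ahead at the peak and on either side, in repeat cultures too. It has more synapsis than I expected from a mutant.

Yes, report that ranking. Unexpectedly good synapsis is suspect when cells have been held in prophase for a long time, as with an ndt80 deletion. The extra time can greatly improve some weak alleles and leave others almost unchanged, which can scramble their order.

Your cultures went on to divide on a normal schedule, so that cause is absent. You also compared prophase nuclei at one temperature, and the difference persists around the peak. Give the fraction with partial or full synapsis, and the share of those with full synapsis, as usual.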